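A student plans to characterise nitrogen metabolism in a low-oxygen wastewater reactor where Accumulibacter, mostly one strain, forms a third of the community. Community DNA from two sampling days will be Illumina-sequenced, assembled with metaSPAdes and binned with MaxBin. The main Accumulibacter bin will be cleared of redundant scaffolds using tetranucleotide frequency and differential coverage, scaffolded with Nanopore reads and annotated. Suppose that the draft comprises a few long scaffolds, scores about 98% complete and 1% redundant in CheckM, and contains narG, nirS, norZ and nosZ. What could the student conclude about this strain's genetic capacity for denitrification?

Let's start with what the quality score is calibrated against. CheckM counts conserved single-copy markers, whereas we care about accessory genes. A foreign fragment carrying nosZ and no markers would leave that 1% redundancy untouched, so we can't assume the score vouches for these four genes.

Could we have borrowed them from another denitrifier, then? The reactor surely contains some, and related organisms can have similar tetranucleotide frequencies. If two populations rose and fell together, comparing days wouldn't separate them either. But our strain dominates a group making up a third of the community, so a stray contig would need unusually high coverage on both days, as well as matching composition. It would then have to be joined into a long scaffold by Nanopore reads, which supply physical evidence independent of binning. That combination is unlikely, and we can readily confirm that reads span each locus into its flanks at ordinary depth.

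We might also wonder whether we've merged Accumulibacter strains with complementary partial pathways. With one strain dominant, the consensus should mostly be that strain, and a gene confined to a minor relative would show a conspicuous drop in coverage.

So we can conclude that this strain has the genetic capacity for complete denitrification: narG for nitrate to nitrite, nirS for nitrite to nitric oxide, norZ for nitric oxide to nitrous oxide, and nosZ for the last step to dinitrogen. Whether it uses the whole pathway in the reactor is a question for expression and activity measurements.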